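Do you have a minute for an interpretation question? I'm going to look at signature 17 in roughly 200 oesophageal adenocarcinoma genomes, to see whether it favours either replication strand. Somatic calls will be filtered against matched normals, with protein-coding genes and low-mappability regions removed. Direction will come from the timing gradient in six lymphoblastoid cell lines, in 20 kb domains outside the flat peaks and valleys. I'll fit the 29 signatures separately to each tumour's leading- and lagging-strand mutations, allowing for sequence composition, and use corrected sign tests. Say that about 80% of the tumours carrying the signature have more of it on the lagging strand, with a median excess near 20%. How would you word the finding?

Let's imagine the conclusion proves wrong despite clean calls and convincing sign tests. The step those checks cannot see is the strand assignment, because every tumour shares one map, borrowed from lymphoblastoid cells. Some oesophageal domains will replicate differently, and even correctly labelled domains will contain forks travelling both ways.

What would that do to our result? Mislabelling mixes the two strands and pulls their difference towards zero. To reverse the answer, we would need the map to be wrong for most of the informative mutations. To create an excess from nothing, we would need its labels to track some other strand-specific process. Neither looks likely: much of replication timing is shared between cell types, we have excluded the ambiguous peaks and valleys, and we have dealt with the obvious alternatives by removing coding genes and allowing for composition. Another map could well change the 20%, but is unlikely to change its sign. Agreement in 80% of tumours is also far from the half we would expect without a bias.

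We can therefore write: “Signature 17 shows a consistent lagging-strand bias in oesophageal adenocarcinoma. About 80% of tumours carrying the signature had more attributed mutations on the lagging strand, with a median excess of about 20%, using replication direction inferred from lymphoblastoid timing profiles.” We would add the tumour count, adjusted P value and convention for assigning the mutated base to a strand, and note that imperfect direction assignments probably make the magnitude conservative.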